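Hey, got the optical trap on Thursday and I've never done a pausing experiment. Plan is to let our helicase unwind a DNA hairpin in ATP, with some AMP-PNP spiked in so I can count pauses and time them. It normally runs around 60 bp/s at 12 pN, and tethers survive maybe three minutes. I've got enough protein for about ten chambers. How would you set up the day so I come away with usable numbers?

I'd hold force and ATP fixed and vary only AMP-PNP, aiming for pauses that are frequent but clearly separate. Use 12 pN in force clamp and your usual saturating ATP, often 1 to 2 mM. Add equimolar magnesium with the analog.

Before using protein, calibrate the trap, pull a few hairpins to confirm single tethers, and check that they stay closed at 12 pN. Record a minute of baseline for noise and drift. Acquire at 1 kHz or faster and filter afterwards, and use an oxygen scavenger to extend tether life.

Give the first two chambers to ATP alone, since helicases also pause naturally. In the third, try one AMP-PNP per ten ATP and analyze it straight away. Aim for a pause every 100 to 200 bp, or every two to three seconds of movement, and adjust threefold in the fourth if needed. Use four more for that dose and one each side, with the repeat at the middle dose. Finish with ATP alone to check that the enzyme has held up, leaving one spare. Collect as many tethers per chamber as you can, with helicase dilute enough that runs are well separated.

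Start by calling a pause anything that advances less than about 5 bp in 0.5 seconds, adjust that against your baseline noise, and then keep it fixed. Aim for 50 to 100 pauses per dose. Report pauses per base pair unwound, subtracting the ATP-only frequency. For exponential durations, the lifetime is the total paused time beyond the cutoff divided by the number of pauses seen to end. Include time from pauses interrupted by tether breakage, and bootstrap over tethers for errors.

Frequency should rise with dose while duration stays roughly constant. If duration rises too, pauses may be merging, so rely on the lower doses. If pauses approach a minute, or protein runs short, put everything into one low dose and its control.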